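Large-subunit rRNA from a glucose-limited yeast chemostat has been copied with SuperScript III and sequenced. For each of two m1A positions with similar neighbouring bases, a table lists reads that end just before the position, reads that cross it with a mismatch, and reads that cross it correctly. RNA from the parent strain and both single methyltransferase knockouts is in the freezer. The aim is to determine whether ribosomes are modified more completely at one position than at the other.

Each read records one encounter between enzyme and template. Let f be the methylated fraction. On meeting m1A, the enzyme stops with probability p. Otherwise it continues, miscopying with probability q or inserting the correct T.

With background removed and all cDNAs recovered equally, the arrest rate among reads reaching the 3′ neighbour is a = fp. The mismatch fraction among crossing reads is m = f(1 − p)q/(1 − fp). Hence

s = a + (1 − a)m = fd, where d = p + (1 − p)q.

Because the detection probability d cannot exceed one, s ≤ f ≤ 1. For two positions,

s₁/s₂ = (f₁/f₂)(d₁/d₂).

Reading this as an occupancy ratio requires d₁ = d₂, which similar neighbours do not secure. Evidence on how widely d varies is scant, but these counts cannot order the occupancies at any depth. A short synthetic template supplies only its own d.

We therefore need f independently. Analyse purified large-subunit rRNA from each knockout by nucleoside LC-MS with an isotope-labelled standard. For the remaining site, f = (m1A/A) × adenosines per molecule, within roughly 10%. Verify that the two values add up to the parent's total, then compare them. Finally, d = s/f calibrates each position for this protocol alone.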